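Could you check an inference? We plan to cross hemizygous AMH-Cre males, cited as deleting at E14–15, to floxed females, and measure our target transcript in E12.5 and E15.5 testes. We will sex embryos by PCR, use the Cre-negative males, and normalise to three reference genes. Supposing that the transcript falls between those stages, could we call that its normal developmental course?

Stray ovaries would be the usual worry, but your PCR excludes them.

Your earlier sample looks as though it relies on preceding a published start date. Such dates record when someone first saw an event, which may have begun sooner, so a supposedly untouched baseline can already be altered. That requires the agent of change to be present, however, and your embryos inherit no Cre.

In carriers, AMH-Cre can activate a ROSA26 reporter in essentially all Sertoli cells by E12.5, with target protein disappearing about a day later. Results differ between labs, so anyone dating deletion in carriers should check stages before E12.5. Your comparison needs no such series. Collect both stages from several litters as planned, and report a reproducible fall as the developmental course in whole testes without deletion.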